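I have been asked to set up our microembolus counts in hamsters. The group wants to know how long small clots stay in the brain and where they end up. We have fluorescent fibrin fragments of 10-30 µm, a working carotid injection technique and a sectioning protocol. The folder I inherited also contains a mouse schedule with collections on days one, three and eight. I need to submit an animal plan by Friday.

First I must measure how long our own clots last, starting within hours. Small fibrin clots persist for days in mice, yet in rats they can be undetectable in vessels and parenchyma by 24 hours. That contrast rests on little evidence and could partly reflect preparation. I cannot assume either rate for hamsters, and the inherited schedule might begin after everything has gone.

I will try collections immediately after injection and at 1, 3, 6 and 24 hours. The earliest brains will show whether clots arrive and stay fluorescent through processing.

An empty brain could also mean a bad injection. I will therefore add a known number of polystyrene microspheres in another color, keeping the dose low because they block vessels too. Animals with few or no spheres will be excluded.

I will count clots per sphere in the same sections and divide by the starting value to estimate what remains, remembering that fragments can inflate it. The main collections will go where clots are still plentiful. Disappearance alone will not tell me whether they dissolved in the lumen or crossed the wall first.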